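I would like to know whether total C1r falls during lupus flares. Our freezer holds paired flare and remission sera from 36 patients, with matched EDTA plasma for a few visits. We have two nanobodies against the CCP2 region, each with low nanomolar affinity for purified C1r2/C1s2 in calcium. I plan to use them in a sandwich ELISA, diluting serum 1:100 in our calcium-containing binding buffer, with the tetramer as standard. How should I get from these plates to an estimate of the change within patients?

Change the diluent first, because your comparison depends on it. Almost all serum C1r is held with C1s and C1q in calcium-dependent C1, where the CCP2 epitopes are probably hidden. You could get nearly blank wells at both visits and wrongly conclude that nothing changes. Your affinities describe single binders without C1q, and you cannot rely on a hundredfold dilution to break up C1, even if a calculation predicts it.

1. Make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, using 1 mL of 0.5 M EDTA per 100 mL. Leave out the calcium.
2. Dilute each serum 1:100 in this, then further in the same buffer to reach the standard range.
3. Prepare the tetramer standards in it too, multiplying their mass by 0.52 to express them as C1r.
4. Incubate on the capture plate for two hours at 37 °C, wash and detect.
5. Before running the cohort, test spare serum and purified C1r with and without EDTA. An increase in serum alone indicates unmasking. Also see whether an hour in EDTA at 4 °C before loading helps, since it is not known to be necessary.
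6. Verify that extra EDTA adds no signal, matched plasma reads like treated serum, and corrected concentrations agree across dilutions. C1r-depleted serum and purified C1s should read near blank. Good spike recovery is not enough, as the patient's own C1r could remain hidden.
7. Run each patient's two visits on one plate. Calculate ln(flare/remission) for each patient, take the mean and its 95% confidence interval, and exponentiate to obtain the fold change.

The evidence for this treatment is limited to one nanobody pair and does not establish complete recovery. Interpret your fold change as a change in total C1r only once steps 5 and 6 are satisfactory.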